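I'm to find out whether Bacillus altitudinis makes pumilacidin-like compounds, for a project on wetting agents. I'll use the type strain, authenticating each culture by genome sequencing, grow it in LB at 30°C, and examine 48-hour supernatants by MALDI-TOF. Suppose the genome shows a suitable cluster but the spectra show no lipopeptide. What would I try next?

Most people would suspect a mixed-up culture, but the sequencing covers that. What remains is that one archived lineage is standing in for a whole species. Any private defect it carries will be read as general biology. The stock-center ceh-17 worm mutant misleads in this way: its genetic background hides a sleep deficit, making the gene seem unnecessary.

If my strain happens to be a nonproducer, I could write off a useful species. I don't know that it is, but the type strain of its relative B. pumilus is one, and nobody has explained why.

Bacillus type strains can hold the cluster and still lack the lipopeptide, so I'd next add independent isolates and an established pumilacidin producer, judging each by its own chemistry. I'd also extract the cells with 50% acetonitrile and 0.1% trifluoroacetic acid. Pumilacidins are chiefly cell-bound, and a supernatant showing only bacillibactin settles nothing. I'd look around m/z 1050–1150 across LB, tryptic soy and glucose–glutamate cultures from 8 to 72 hours. If the control works and the type strain remains blank, I'll report nondetection for that strain under those conditions.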